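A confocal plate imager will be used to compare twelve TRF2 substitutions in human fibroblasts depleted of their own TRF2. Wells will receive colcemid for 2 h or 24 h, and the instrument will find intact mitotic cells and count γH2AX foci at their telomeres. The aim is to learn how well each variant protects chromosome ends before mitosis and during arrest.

A focus in a fixed mitotic cell carries no record of when it formed. Write the early count as C(2) = I + E, where I is damage carried over from most of interphase and E is damage added around mitotic entry or early in arrest. Then C(24) = I + E + L, where L is the later net change.

Subtraction yields only L, and C(2) represents I only if E is negligible. That is normally reasonable, since deprotection appears to need about four hours of arrest. However, Ser62 mutants introduced into one TRF2-depleted human fibroblast line protect interphase telomeres yet give foci in 2 h spreads. Whether other residues behave this way is not established, and a plate imager cannot separate I from E in a fixed mitotic cell either.

Interphase therefore needs its own measurement. Add untreated wells for every variant and count telomeric foci in interphase nuclei, with unrescued cells confirming that damage is detectable. Compare each variant with wild-type rescue within each assay. Judge interphase protection from those nuclei, and list C(2) and C(24) individually.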